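When does agreement among repeats mean little? Simulations of a ring-shaped peptide can settle again and again on the same wrong shape. Escape requires neighbouring backbone angles to flip together, and every repeat of the protocol faces that barrier. A different protocol can give a different shape.

Likewise, a batch of rabbits yields an estimate of how potent a vaccine's antibodies are, and assaying their sera again roughly confirms it. Yet another batch given the identical vaccine can differ, for unknown reasons. In both cases, the repeats leave an influential condition untouched.

Exercise.

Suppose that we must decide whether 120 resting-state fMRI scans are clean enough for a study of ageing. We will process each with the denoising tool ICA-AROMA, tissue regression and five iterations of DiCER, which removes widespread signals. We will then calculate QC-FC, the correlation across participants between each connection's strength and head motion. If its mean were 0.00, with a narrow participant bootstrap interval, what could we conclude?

Solution. The interval comes entirely from reshuffling the products of one computation. Whatever that computation settled arbitrarily is common to every resample, and so adds nothing to the error bar.

Here, the independent component analysis (ICA) starts randomly, which affects the components removed. One set of decompositions corresponds to one simulation protocol or one batch of rabbits, and bootstrapping corresponds to checking within it. We could conclude that these particular outputs have a mean near zero, but would be overconfident in saying that the pipeline reliably delivers it. Unlike the vaccine work, the check needs no new subjects.

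ICA-AROMA's randomness does not average out across a cohort, and DiCER amplifies it. At this sample size, identical data can give means from roughly −0.07 to +0.06. Repeat everything from the ICA onward about ten times with different recorded seeds, re-estimating tissue signals and DiCER regressors. For each repetition, calculate both the signed mean and the median absolute QC-FC, since opposite signs cancel. Report the mean and range of each.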